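Clustering neural responses is meant to reveal how many features of a task a brain area encodes. The best-scoring answer tends to be too small, probably in part because responses to correlated features blur into one cluster.

Synaptic physiologists have a related difficulty. They take each tiny spontaneous voltage blip to be one vesicle of transmitter. At hyperexcitable fly synapses, several vesicles probably discharge together, even after drugs remove the giant events, so vesicles seem stronger and fewer than they are. The mechanisms differ, but both methods accept whatever they cannot split as one thing.

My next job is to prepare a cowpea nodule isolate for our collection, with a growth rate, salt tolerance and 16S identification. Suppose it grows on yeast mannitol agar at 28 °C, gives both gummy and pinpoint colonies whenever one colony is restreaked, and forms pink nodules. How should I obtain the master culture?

A colony is my version of the cluster or blip: the smallest thing I can see, with contents I haven't resolved. If unlike cells land together, they grow into one spot, and picking it carries both forward. I would catalogue too few organisms, perhaps giving one entry the growth rate of one partner and the nodulation of the other.

In soybean isolates, two bacteria can survive streaking and plant passage together, probably as clumps. Recurring colony types therefore don't establish one strain with two forms. For cowpea this is a suspicion, and unlike neural clusters, my units can be shaken apart to test it.

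I'll vortex a single colony at maximum speed for five minutes in buffer with sodium deoxycholate, using a dilute series and a detergent-free control to find a concentration both types survive. Then I'll dilution-plate, wait at least a week, and pick several of each type. If they breed true with distinct, reproducible BOX-PCR fingerprints, each gets its own master culture and measurements.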